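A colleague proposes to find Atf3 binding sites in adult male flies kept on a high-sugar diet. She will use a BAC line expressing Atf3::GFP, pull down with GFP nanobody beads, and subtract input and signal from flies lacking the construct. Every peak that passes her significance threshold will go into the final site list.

She should count the calls between the BAC's genomic endpoints and move them to a separate file. With this transgene, about a quarter of calls land there even after the subtractions she plans, so passing her threshold is poor evidence that those genes are bound.

A peak should return only with additional support. She can derive Atf3's motif from the remaining peaks and look for it in each withheld call, using random windows of the same size in that interval to gauge chance matches. Approve the plan with this filter and a record of each call's fate.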